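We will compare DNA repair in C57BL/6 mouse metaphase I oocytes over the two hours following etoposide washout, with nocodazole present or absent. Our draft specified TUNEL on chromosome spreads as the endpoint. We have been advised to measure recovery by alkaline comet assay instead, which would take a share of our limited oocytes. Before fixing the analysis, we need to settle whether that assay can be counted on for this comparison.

Yes, it can. The alkaline comet reveals the substantial damage that remains when TUNEL drops misleadingly during recovery in nocodazole. It cannot correct TUNEL values, and claims about double-strand breaks will need a neutral comet as well. We will allocate undamaged, freshly damaged and recovered oocytes, each with and without nocodazole, to comets. The endpoint in each replicate will be the fraction of tail DNA remaining, (recovered − undamaged)/(freshly damaged − undamaged). TUNEL will only confirm initial damage, and we will claim better repair in nocodazole only if its comet fraction is lower.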